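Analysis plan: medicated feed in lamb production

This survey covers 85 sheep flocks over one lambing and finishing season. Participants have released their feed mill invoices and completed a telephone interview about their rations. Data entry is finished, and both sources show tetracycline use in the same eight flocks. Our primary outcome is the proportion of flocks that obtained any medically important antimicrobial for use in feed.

Reporting eight flocks as confirmed could understate this outcome. Premix bought from a veterinarian bypasses the mill, and a shepherd may forget a short outbreak treatment when interviewed.

We will therefore request prescriptions and sales records from every practice attending these flocks. Each prescription will be linked to a mill delivery, a veterinary sale or no purchase. Flocks with a purchase or reported use in any source will form the numerator, with unfilled prescriptions tabulated separately. Should practices withhold records, we will report "at least eight of 85" and explain why.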